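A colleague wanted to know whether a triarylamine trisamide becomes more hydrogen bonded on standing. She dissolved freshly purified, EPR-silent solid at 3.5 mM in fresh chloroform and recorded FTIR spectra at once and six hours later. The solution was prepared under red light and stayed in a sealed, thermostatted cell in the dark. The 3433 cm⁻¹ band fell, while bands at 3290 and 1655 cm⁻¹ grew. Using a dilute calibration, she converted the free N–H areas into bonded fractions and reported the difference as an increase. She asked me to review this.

Her analysis is appropriate. Free N–H loss overstates bonding when a triarylamine amide has been partly oxidised, as happens under near-UV light in chlorinated solvents. A few percent of radical cations can then change the spectra of several times as many molecules, apparently through mixed-valence association, leaving only an upper bound. Her material began without radicals and stood in the dark, so the ordinary calculation applies.

It runs as follows.

1. Subtract the solvent spectrum and integrate the free N–H band near 3433 cm⁻¹, using the same limits and baseline treatment at both times. This gives A for each spectrum.

2. Take ε from the calibration, in the range where area divided by concentration and path length no longer changes on dilution. The molecules are fully dissociated there. Express ε per mole of molecules, so that it matches the concentration and the three amides are not counted twice.

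3. Work out α = 1 − A/(cℓε) at each time, with c equal to 3.5 mM and ℓ equal to the cell's path length, in consistent units. The sealed cell and steady temperature make the two spectra directly comparable.

4. Subtract the initial α from the final α, and give the change in percentage points. Include the uncertainty from integration and calibration.

5. Read the other bands for consistency. Growth at 3290 and 1655 cm⁻¹ is what ordinary hydrogen-bonded stacks produce, and it fits the loss of free N–H.

6. State the concentration, temperature and time since dissolution beside each value. Solutions of a few millimolar can be metastable and assemble without light, so sample age is part of the result.

She can keep her conclusion that hydrogen bonding increased over six hours, and report both fractions and their difference as ordinary estimates.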